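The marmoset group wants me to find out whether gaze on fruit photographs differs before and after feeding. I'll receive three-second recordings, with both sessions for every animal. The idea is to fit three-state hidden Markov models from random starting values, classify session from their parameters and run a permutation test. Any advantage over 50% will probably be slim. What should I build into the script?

For human two-second gaze on film stills, three-state SMAC with HMM fits with within-condition scaling and one principal component give weak classification whose significance changes with the seed. That isn't established for marmosets, but if it carries over, permuting labels on one fit would conceal it.

I'll learn preprocessing and classifier from training animals only, pooling sessions, and refit everything under 10 predetermined seeds. Each gets the same 2,000 shuffles, swapping sessions within animals. I'll report all ten and call the finding fragile if significance flips.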